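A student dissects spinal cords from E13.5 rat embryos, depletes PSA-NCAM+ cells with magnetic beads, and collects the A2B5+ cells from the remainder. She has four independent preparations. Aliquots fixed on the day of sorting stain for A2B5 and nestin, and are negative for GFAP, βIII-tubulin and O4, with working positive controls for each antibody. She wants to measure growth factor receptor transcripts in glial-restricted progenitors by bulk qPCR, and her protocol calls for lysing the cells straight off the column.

**Question 1. When would lysis straight after this sort give a misleading profile?**

It misleads when the tissue contains postmitotic neurons that are also A2B5+/PSA-NCAM−. In E15 rat dorsal telencephalon, such neurons make up nearly four fifths of the selected cells. Progenitor-specific transcripts are then diluted four- to fivefold, assuming similar RNA content per cell. Stricter sorting on those markers cannot help, because the neurons meet the selection criteria.

That tissue needs about seven days on fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF, with two passages and removal of unattached cells. The neurons are lost because they adhere weakly and survive poorly in that medium.

**Question 2. Does this student need that extra week?**

She does not. Her freshly sorted spinal cord cells are negative for βIII-tubulin, and the positive control shows that the stain would have revealed neurons. Selective culture therefore has no detectable contaminant to remove. It would also expose the cells to a week of bFGF, which might alter the receptor transcripts she wants to measure. Immediate lysis is the right choice.

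**Question 3. How should she carry out and report the measurement?**

1. She should keep dissection and sorting times similar across preparations.
2. She should set aside the usual staining aliquot, then rinse and lyse the remaining cells promptly.
3. She should record how many stained cells she scores. With no positives among n cells, the 95% upper limit on contamination is about 3/n, so 300 negative cells put it below about 1%.
4. She should extract RNA, check its quality, and reverse-transcribe equal amounts.
5. She should run qPCR with no-template and no-reverse-transcriptase controls, normalize to validated reference genes, and treat each preparation as one biological replicate.

She can report the results as expression in freshly isolated A2B5+/PSA-NCAM− spinal cord progenitors.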